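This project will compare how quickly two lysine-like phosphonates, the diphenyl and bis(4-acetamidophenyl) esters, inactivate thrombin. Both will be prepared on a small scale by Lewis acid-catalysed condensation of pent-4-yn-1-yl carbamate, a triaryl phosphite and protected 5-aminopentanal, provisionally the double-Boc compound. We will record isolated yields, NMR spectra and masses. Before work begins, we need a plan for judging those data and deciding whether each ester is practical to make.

An isolated yield from this condensation reflects all three components and the conditions together. Doubly Boc-protected 5-aminopentanal gives 5% or less, so using it could make two accessible esters both look impractical. We will therefore assess them with 5-azidopentanal.

The aldehyde will be handled in small amounts behind a shield and never distilled, given the explosion hazard. Inorganic azide will be washed from its precursor before exposure to dichloromethane, acid or copper.

Condensations will run for 16 hours at room temperature. The diphenyl ester will use catalytic copper(II) triflate in dichloromethane, and the substituted ester will use boron trifluoride etherate in acetonitrile. Yield will be calculated as moles of purified azido phosphonate divided by moles of limiting reagent, and compared with an expectation of about 60–70%.

Amine release will be scored separately. A pilot portion will receive polymer-supported triphenylphosphine in THF for 72 hours at room temperature, with water to hydrolyse the iminophosphorane, followed by filtration. Each compound whose spectra and mass show the amine, the alkyne and both aryl esters will be reduced in full and advanced to the thrombin assay.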